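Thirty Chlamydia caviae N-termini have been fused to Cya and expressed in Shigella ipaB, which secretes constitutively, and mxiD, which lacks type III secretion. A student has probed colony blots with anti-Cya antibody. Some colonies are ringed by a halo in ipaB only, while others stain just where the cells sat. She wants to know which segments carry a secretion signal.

A halo requires export, followed by enough protein accumulating around the colony to be seen. An ipaB-only halo therefore demonstrates secretion, but its absence could reflect failure at either stage. It follows that every remaining fusion needs a more direct measurement in liquid culture.

Fractionate exponential cultures of both strains, concentrate supernatants about 25-fold relative to pellets, and immunoblot for Cya. Let the unsaturated intensities be S and P, respectively. If the supernatant lane represents c times as much culture, released protein on the pellet's scale is S/c. Total protein is then S/c + P, giving:

Secreted fraction = (S/c)/(S/c + P).

Because S grows with both expression and c, a visible band alone proves little. Call a signal for a clear share in ipaB only, judged against known secreted and non-secreted fusions, since no cutoff is validated. An expressed fusion giving nothing, or a very abundant one giving a trace, is negative.

This reasoning assumes intact, secreting cells. Leave any construct unresolved if cAMP receptor protein escapes, IpaD misses the ipaB supernatant, expression fails, or mxiD releases the fusion.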